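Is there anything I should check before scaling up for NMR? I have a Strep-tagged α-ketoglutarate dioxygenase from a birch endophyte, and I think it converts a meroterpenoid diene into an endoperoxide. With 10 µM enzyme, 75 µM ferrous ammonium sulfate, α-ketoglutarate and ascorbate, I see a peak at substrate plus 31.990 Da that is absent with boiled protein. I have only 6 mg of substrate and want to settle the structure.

Best answer: Try it without the ferrous salt before committing your substrate. Your mass shows that two oxygen atoms went in, but not that they are still bonded together. Excess Fe(II) can split that bond and give a rearranged compound with the same formula. The boiled control misses this, because it makes no peroxide to begin with.

Protein purified without chelators may already hold enough iron. Set up two small reactions, one unsupplemented and one with 100 µM FeSO₄, quench without acid, and compare retention times at +31.990 and +47.985 Da. If iron trades a peak for another of equal mass, scale up without iron. If the products match, carry on as planned. If you lose activity, add back up to about 10 µM iron, choosing by which product forms rather than by conversion.

The precedent is narrow, so see for yourself whether Fe(II) and ascorbate isomerize a little isolated product. Also save some for hydrogenolysis over palladium on carbon. A 2.016 Da gain supports your NMR assignment, although some peroxides just give mixtures.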